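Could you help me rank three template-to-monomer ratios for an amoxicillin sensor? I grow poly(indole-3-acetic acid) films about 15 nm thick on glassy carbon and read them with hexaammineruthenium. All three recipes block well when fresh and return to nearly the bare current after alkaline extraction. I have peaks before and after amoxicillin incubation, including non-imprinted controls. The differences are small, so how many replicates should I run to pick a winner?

Settle the probe before adding replicates. Your extracted films hardly impede hexaammineruthenium, so even good binding could go unseen, however well they blocked initially.

Make fresh films and read them in 10 mM ferricyanide at pH 7.4, which this anionic polymer is likelier to keep hindering. Record bare, coated, extracted (I₀) and rebound (I) peaks. Look for substantial recovery that stops clearly short of bare, and suspect extraction damage if recovery is complete. Then rank recipes by (I₀ − I)/I₀ and its excess over the controls. This also checks the probe choice, which has limited supporting evidence.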